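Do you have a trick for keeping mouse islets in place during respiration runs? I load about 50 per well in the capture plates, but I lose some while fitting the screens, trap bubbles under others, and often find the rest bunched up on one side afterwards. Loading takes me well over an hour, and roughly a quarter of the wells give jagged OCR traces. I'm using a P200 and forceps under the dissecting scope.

Let the islets settle centrally, then fit a thoroughly wet screen. Bubbles and moving islets probably explain your jagged traces.

1. Soak the screens in warm assay medium and tap off any bubbles.
2. Precount islets into tubes, and prefill wells with about 100 µL.
3. Deliver each batch into the central depression in 10 to 20 µL, using a P20 tip rinsed in BSA-containing medium to prevent sticking.
4. Wait five minutes, then lower the screen slowly, ring up, using the capture screen insert tool, which seats it more evenly than forceps.
5. Top up gently down the wall, reseat screens with bubbles, and photograph the wells for final counts.

If they still wander, try a poly-D-lysine-coated spheroid plate on an XFe96, which needs fewer islets and no screens.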